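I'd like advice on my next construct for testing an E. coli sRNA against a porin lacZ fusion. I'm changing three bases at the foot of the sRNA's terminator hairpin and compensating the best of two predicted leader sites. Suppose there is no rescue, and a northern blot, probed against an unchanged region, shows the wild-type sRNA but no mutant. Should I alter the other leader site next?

Redesign the sRNA first. Compensating a second match is worthwhile when the mutant accumulates and still fails to rescue, as with one overexpressed OxyS mutant on nusG reporters. In your scenario the mutant RNA is absent, so no additional leader change could restore repression. Choose substitutions in the pairing region that should leave the terminator hairpin intact, and check by northern blot that the new version accumulates. Then make the matching change at the best site and repeat the ordinary rescue test, comparing each fusion with its own empty-vector control.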